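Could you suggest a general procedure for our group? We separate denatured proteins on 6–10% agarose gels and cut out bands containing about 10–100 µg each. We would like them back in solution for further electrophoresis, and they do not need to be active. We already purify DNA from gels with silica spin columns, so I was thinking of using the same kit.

Keep the columns, but change the chemistry. With the DNA procedure, protein seems to bind and then refuse to come off. Your most valuable change is having a thiol present before the gel gets hot.

1. Combine one volume of gel with ten of 7.5 M NaI and four of 3.75 M NaCl. The resulting 5 M iodide and 1 M chloride bind protein better than guanidine buffers do. Your agarose will stay below the 0.8% limit.
2. Add fresh β-mercaptoethanol or DTT to about 1%. Do not postpone this, because even 2% DTT in the eluent will not make up for it.
3. Lower the pH to slightly under 5, a modest help below about 25 kDa.
4. Warm just long enough to dissolve the slice, and spin through in portions.
5. Wash with absolute ethanol. Water or 70% ethanol would remove protein.
6. Elute in 20 mM Tris, pH 8, containing 0.1% SDS.

The thiol probably prevents oxidative crosslinking, although the evidence is limited. Before adopting this, process a standard with and without thiol and compare the eluates by SDS-PAGE.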